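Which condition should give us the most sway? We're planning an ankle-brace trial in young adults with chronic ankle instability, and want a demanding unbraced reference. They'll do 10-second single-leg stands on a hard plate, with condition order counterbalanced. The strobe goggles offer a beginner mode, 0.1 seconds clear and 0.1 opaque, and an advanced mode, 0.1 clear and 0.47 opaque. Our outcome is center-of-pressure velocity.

Best answer: Practice would be the usual objection, but counterbalancing stops it from favoring either mode. Look instead at how many things the mode switch changes. A product's difficulty labels often track one property while another moves the opposite way, and your participants respond to the whole combination.

Advanced mode obscures 82.5% of the time against beginner's 50%, yet it cycles at only 1.75 Hz against 5 Hz. Picking it on the name alone could give you the smaller disturbance, leaving less extra sway for the brace to reduce and making a useful brace look ineffective.

Expect both modes to raise velocity substantially, by something like half, with beginner equal to advanced or somewhat worse. The modes aren't successive doses. Healthy adults level off by about 50% occlusion, while the possible reversal in unstable ankles is less secure and might partly reflect testing order. Fast flicker or lingering trust in poor vision could explain it, but both are guesses.

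Provisionally choose beginner mode. Pilot both against eyes-open and eyes-closed stance, inspect raw velocities and failed attempts, and then use the same confirmed setting for braced and unbraced trials.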